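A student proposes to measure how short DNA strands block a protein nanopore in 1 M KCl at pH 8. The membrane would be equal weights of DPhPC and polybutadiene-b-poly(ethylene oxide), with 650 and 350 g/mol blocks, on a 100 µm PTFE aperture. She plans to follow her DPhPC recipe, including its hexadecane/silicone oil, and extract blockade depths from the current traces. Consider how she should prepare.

**1. Which step matters most?**

She should try 4% v/v hexadecane in pentane, without silicone, alongside her usual oil. In 150 mM NaCl at pH 7.5, this hybrid seals with hexadecane alone and leaks with the mixture, although DPhPC accepts both. Her buffer differs, so she needs to check.

**2. Why does the mixture fail, and does the reason matter?**

The cause is not established. Silicone may interfere, or the mixture may deliver too little hexadecane. She could remake it with pentane replacing the silicone. If the original leaks, consistent seals with this version would point to silicone, while leaks would suggest insufficient hexadecane without clearing silicone. Neither outcome changes the advice, because 4% hexadecane addresses both.

**3. How should she choose?**

She should test each pretreatment on several clean films, applying one drop and waiting two minutes before forming bilayers. She wants leaks below roughly 0.1 nS, with capacitance excluding oil plugs. If hexadecane alone leaks, she retries with a new film, cleaned chamber and DPhPC control. If both seal, either will do. If only the mixture leaks, she uses 4% hexadecane.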